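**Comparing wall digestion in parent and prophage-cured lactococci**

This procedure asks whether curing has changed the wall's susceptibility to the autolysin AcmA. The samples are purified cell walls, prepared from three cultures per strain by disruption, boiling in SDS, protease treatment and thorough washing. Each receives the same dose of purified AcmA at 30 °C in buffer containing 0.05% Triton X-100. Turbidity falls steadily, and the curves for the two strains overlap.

1. Check what is being digested. With intact cells, Triton can conceal membrane-dependent differences, which warrants a detergent-free comparison at 37 °C. These purified walls have no membranes, so that concern does not apply.
2. Keep the usual buffer and temperature, because digestion is already easy to measure.
3. Calculate 100 × (1 − ODt/OD0) from blank-corrected readings to allow for unequal starting turbidity.
4. Compare the strain gap with variation between preparations, which sets your resolution. If it lies within that variation, report no detectable change in wall susceptibility under these conditions.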